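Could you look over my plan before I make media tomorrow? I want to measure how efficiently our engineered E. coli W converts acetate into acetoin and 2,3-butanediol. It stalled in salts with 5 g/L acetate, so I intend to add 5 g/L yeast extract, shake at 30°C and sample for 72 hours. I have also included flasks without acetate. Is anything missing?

Keep those control flasks, but expect them to nearly match the others. Extract can restore growth while acetate contributes hardly any diol, and subtraction cannot repair that.

Tomorrow, prepare well-buffered salts with trace metals, vitamins and your acetate, substituting a single 0.88 g/L addition of aspartate for the extract. If possible, use a derivative without ldhA and adhE, which helps even aerobically. Counting both products, calculate (diols with acetate − diols without) / acetate consumed. Strains differ, so check lower aspartate doses too, including none.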